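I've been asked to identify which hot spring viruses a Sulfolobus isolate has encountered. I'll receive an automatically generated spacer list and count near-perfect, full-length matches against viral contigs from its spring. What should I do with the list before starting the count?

I need to see whether these spacers contain leftover repeat, which could make true targets fail my filter. CRISPRCasdb leaves about eight repeat bases on spacers in one Leptospira cluster. How often archaeal annotations do so is unknown, so I'll look. Within each repeat family, I'll orient the unique spacers consistently and compare both ends. If nearly all share an end block, especially one completing a relative's repeat, I'll hand it back to the repeat before searching. That repairs the annotation, with an as yet unproven payoff in matches. If both ends vary, I'll search unchanged.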